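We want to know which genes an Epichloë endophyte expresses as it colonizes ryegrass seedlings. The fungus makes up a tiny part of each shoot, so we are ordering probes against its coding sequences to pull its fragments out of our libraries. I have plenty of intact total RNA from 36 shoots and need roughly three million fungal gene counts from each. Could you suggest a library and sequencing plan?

Select poly(A) RNA before you build the libraries for capture. Leaving rRNA off a probe panel does not guarantee that it washes away. For a eukaryote captured from total RNA, multimapping rRNA can be so plentiful that just 20-30% of target-mapped reads give coding counts. With selection, you can plan on around 50%.

Design the probes from the gene models you will count, and check them against fungal and grass rRNA. Omit models that overlap rRNA from your counts. These checks do not substitute for selection.

For depth, divide three million by the product of the fungal-mapped fraction and the coding fraction. Because your fungus is sparse, use 0.45 for coding. A provisional mapped fraction of 0.4 then gives about 17 million reads before duplicates.

These starting values have limited support, experience differs among labs, and fungi may behave differently. Test your least colonized shoot first, aligning to both genomes with multimappers retained. Measure the fungal, coding, multimapping and rRNA shares, then revise the order. Afterward, subsample the reads to confirm that gene detection plateaus.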